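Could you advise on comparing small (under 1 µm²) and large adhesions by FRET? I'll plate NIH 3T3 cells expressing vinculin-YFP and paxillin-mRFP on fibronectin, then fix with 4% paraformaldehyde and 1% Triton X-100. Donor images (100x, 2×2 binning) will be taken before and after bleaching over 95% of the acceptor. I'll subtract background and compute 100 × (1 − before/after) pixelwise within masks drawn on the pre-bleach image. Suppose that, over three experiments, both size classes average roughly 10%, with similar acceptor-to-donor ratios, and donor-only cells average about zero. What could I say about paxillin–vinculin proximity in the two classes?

Let's see what 10% means physically. With a Förster radius of roughly 5 nm, it corresponds to a uniform separation near 7 nm, or to a minority of closer pairs among many unpaired donors. Leaving under 5% of the acceptor unbleached costs us only about half a percentage point.

Could small adhesions be measured unfairly? With a typical camera, our binned pixels are roughly 130 nm wide, so a 0.5 µm² adhesion covers about 30 pixels and exceeds the 250 nm blur. Pixelwise ratios are biased by noise, but at 5% noise per pixel that bias is only around a quarter of a point. Drift, donor bleaching and selecting bright pre-bleach pixels would also affect the donor-only cells, which read zero. Fixation and Triton limit both movement and the soluble background, so these effects are unlikely to create the match.

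Donor-only cells cannot reveal bleached mRFP becoming fluorescent in the YFP channel. To explain everything, that product would have to supply a tenth of the post-bleach donor signal. This is unlikely with reasonably bright YFP and comparable expression, and an acceptor-only bleach would check it easily.

Crowding matters more for our wording. Roughly 1,000 acceptors per µm² in the donors' plane could give transfer of this order without specific binding. Adhesions can plausibly approach that density, although vertical separation and untagged paxillin reduce the effect. Such transfer would still reflect real nanometre proximity, and the similar acceptor-to-donor ratios argue against labelling balance hiding a large difference.

We can therefore say that a fraction of tagged paxillin and vinculin lies within about 10 nm in both small and large adhesions, with no detectable difference in average proximity by this measure. That does not establish direct binding, an exact distance or identical molecular organization.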